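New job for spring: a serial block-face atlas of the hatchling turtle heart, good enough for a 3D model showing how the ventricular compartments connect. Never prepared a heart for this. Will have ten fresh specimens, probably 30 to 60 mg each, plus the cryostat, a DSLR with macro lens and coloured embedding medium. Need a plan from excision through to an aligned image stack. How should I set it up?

I'd fill the hearts with coloured medium, freeze them whole and photograph the block after every cut. Use two to practise, treating these settings as starting points.

- After approved euthanasia, cut the ligament at the apex and excise with the atria and long arterial stumps attached. Flush with heparinised saline, then arrest in about 50 mM potassium chloride, since turtle hearts keep beating stubbornly.
- Fill through each atrium with a fine blunt cannula, a few microlitres at a time, until medium reaches the arteries, stopping before the ventricle rounds out. Dilute it 1:1 if it won't enter the spongy wall. A generous fill may split thin walls during freezing. The safe amount for turtle hearts is uncertain, so check your practice pair for tears and use less if you find any.
- Embed apex down in the same colour. Opaque pigment works best because it hides deeper tissue. Add three straight vertical bristles as alignment markers, and freeze in isopentane on dry ice.
- Equilibrate at -18 to -20 °C and cut at 20 µm, expecting roughly 250 to 400 images. Finish in one sitting.
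- Mount the camera square to the face at 1:1, using RAW, ISO 100, f/5.6 to f/8 and a remote release. Lock focus and exposure, photograph a scale, and always stop the handwheel at the same position. Crossed polarisers remove glare.
- Align rigidly on the markers in Fiji, accounting for missed frames, then segment in 3D Slicer.

Confirm each connection in several hearts, as filling can displace valves. If the trabeculae remain unresolved, try iodine-stained micro-CT on two reserved, fixed specimens.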